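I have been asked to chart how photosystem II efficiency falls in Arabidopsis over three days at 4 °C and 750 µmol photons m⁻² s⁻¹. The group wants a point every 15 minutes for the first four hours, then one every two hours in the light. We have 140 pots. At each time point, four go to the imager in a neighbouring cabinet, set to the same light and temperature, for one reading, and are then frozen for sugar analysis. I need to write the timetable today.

Fifteen-minute spacing in the cold makes me pause. When the same chilled plants receive saturating pulses more than once an hour for days, they can be substantially inhibited, perhaps because damage builds up while repair is slow. The evidence is thin, but if I were following one tray throughout, I would start at 60 minutes.

Here, though, every plant is frozen after its only reading. The imager is in another cabinet, so the waiting pots never see a flash. A rosette sampled on day three has had no more pulses than one sampled in the first hour, and there is nothing to accumulate. The kinetics and the supply of pots can set the spacing.

I will keep the requested timetable. I will assign pots to time points at random, move them without warming them, and let fluorescence settle under the matched light. Then I will record F′, give one pulse for Fm′, and calculate ΦPSII = (Fm′ − F′)/Fm′. Each point on the curve will be the mean of four independent plants.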